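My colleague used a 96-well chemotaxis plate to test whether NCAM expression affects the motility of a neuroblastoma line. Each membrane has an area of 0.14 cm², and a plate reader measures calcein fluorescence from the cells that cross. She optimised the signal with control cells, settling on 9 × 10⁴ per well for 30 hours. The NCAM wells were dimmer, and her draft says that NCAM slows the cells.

Those small membranes received over 6 × 10⁵ cells per cm², enough to cover them completely with cells 15 µm wide, and the protein being tested joins cells together. NCAM cells could have aggregated above the pores, giving dim wells even if each cell moves faster. Optimising with controls alone would never expose this.

She should scale sparse seeding to her plate: 2 × 10⁴ × 0.14 ÷ 0.33 gives about 8,500 cells per well. Both lines need testing at that load and the original one, with readings at perhaps 4, 8 and 16 hours, all below the doubling time. Her endpoint should be the first measurable one at which microscopy shows mostly single cells atop both sets of sparse wells. If fluorescence is too faint, she should image whole undersides and use more wells before raising the load.

She can then compare NCAM-to-control ratios between densities at that time. Dense assays do not always mislead, and agreement would support her draft. Disagreement means reporting both, with the motility claim resting on the sparse wells.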